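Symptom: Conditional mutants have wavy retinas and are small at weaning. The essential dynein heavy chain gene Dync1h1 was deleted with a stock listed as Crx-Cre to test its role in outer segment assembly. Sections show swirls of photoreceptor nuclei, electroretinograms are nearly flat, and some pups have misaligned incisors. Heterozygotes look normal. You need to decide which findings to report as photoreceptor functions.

Likely cause: Your stock may be the 12-kb promoter line, which additionally deletes in retinal pigment epithelium and brain. Neither flat recordings nor normal heterozygotes exclude this.

Remedy: Identify the transgene and map its activity with a tdTomato reporter. If it is the 12-kb line, rebuild the knockout with the 219-kb BAC-Crx-Cre, then examine retinas at postnatal day 9. A true outer segment defect should remain, whereas swirls and poor health may disappear. That expectation rests on one gene pair, and dynein could itself affect layering, so let the new cross decide.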